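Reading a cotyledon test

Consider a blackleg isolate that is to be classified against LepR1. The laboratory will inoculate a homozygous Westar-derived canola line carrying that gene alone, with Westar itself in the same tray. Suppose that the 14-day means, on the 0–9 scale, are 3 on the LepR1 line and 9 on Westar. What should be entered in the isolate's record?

Westar-derived backgrounds weaken the LepR1 response, so that some avirulent isolates look virulent even when a control behaves well. A high score on this line would therefore need a retest on Topas LepR1 alongside its susceptible parent.

Here, however, the score is low. Weakening raises scores, so it cannot account for a 3. The fully diseased Westar also shows that the inoculum is vigorous and that the small lesions reflect resistance. No second background is needed, and the isolate should be recorded as avirulent on LepR1.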